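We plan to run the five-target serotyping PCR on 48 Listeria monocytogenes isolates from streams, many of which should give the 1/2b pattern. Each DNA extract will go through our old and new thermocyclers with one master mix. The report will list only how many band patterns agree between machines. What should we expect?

Expect agreement, if both machines work properly. Your plan does take a marker into a poorly surveyed population, where other types may share it. Beads meant to capture astrocytes from young mouse brain also collect myelin-forming cells, probably through a shared antigen. Such sharing misleads when you turn the marker into an identity.

In surface water, the "1/2b" pattern of prs plus LMOf2365_2059 also arises from a 4b clone missing LMOf2365_1900, and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Entering serotypes would therefore require genome clustering or full serology. You may well have such strains, but their genes are identical in both machines, and you report only agreement. Run the comparison as planned.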